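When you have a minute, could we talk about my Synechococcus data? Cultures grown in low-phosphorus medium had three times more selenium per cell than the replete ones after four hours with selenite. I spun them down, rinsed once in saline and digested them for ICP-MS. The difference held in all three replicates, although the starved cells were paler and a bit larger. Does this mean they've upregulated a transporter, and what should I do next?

Possibly, and a phosphate transporter is a reasonable candidate, but these data don't yet show upregulation. If selenite was added in the growth media, the simplest explanation is that less phosphate was competing with it for uptake. Size could also contribute, since cells just 20% larger in each dimension have about 1.7 times the volume. One saline rinse may leave surface-bound selenite, too, which a digest counts as uptake. The paleness is expected with starvation, but would bias counts based on optical density or fluorescence.

Next, I'd wash both cultures into identical phosphate-free medium, then split each and restore phosphate to half immediately before adding your usual selenite dose. Use three biological replicates and sample at about 0, 15, 30, 60 and 240 minutes, relying on the early slopes because the cells will start to acclimate. Count cells directly and normalise to biovolume as well. Include cells on ice to estimate surface binding, plus a cell-free blank.

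Rinse each sample three times by centrifugation in cold isotonic saline with 25 mM phosphate at pH 7.5, which probably displaces selenite from surface sites. The benefit is uncertain for Synechococcus, so first compare washes with and without phosphate, ideally checking that selenite in cell extracts falls while organic selenium holds steady.

If the gap disappears in matched medium, competition explains it. If phosphate rinsing alone removes it, or it is already there at time zero or persists on ice, suspect binding. Faster uptake per biovolume in starved cells, suppressed by phosphate, would support increased phosphate transport capacity.

That result would justify uptake kinetics and qPCR for pstS, although starvation should induce that gene regardless. Proving that the transporter carries selenite would take a mutant.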